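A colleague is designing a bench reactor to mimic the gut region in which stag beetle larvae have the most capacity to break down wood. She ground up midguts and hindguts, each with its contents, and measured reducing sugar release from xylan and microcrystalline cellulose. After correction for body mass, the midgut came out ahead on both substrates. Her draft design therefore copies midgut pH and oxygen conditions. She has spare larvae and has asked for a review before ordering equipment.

Separate each region's contents from its wall before grinding anything, and choose the reactor conditions from the contents. Midgut wood sits inside the peritrophic membrane, where tissue enzymes probably cannot reach it. Those enzymes can make up most of a midgut homogenate's activity, while hindgut activity is mostly luminal. The draft could therefore copy the wrong region, and dividing by body mass does nothing to prevent that.

Weigh the spare larvae. Slit each segment in cold buffer at its luminal pH, open the midgut's peritrophic membrane, and rinse without scraping. Disrupt and centrifuge contents and walls separately. Extract the washed pellets with mild detergent too, because much enzyme can cling to wood.

For each extract, multiply µmol sugar per minute by extract volume over assayed volume and divide by body mass. Add supernatant and pellet values, sum the hindgut compartments, and compare luminal totals within replicates.

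Evidence that rankings reverse is thin, and species differ. If both regions have similar luminal shares in these larvae, her original choice stands.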